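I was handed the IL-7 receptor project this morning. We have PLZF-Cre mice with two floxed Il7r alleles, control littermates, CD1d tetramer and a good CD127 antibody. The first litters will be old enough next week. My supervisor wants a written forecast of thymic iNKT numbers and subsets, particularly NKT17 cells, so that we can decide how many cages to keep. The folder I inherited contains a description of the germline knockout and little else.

A cell can express Cre, and even lose the gene, while still carrying the receptor. My forecast therefore has to start from when CD127 disappears. Il2rb is my warning, since PLZF-Cre removes it too slowly and incompletely to reproduce the germline shortage.

I'll run a pilot first. Our allele has no reporter, so I'll sort stages 0 to 3 and quantify excision by PCR. For CD127 intensity, I want (deleted − background) / (stage-matched control − background). Where excision is partial, the bulk signal includes escapees, so I'll genotype bright and dim fractions separately. Only if most cells lose protein before they require it will I predict a germline-like defect.

Within each mouse, a shrinking deleted fraction would point towards escapees taking over. IL-7-induced STAT5 phosphorylation will tell me whether leftover receptor works. I'll include null animals, remembering that their early thymocyte defect prevents any iNKT-specific conclusion.

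I mustn't assume normal counts either. The precedent is a single allele, and mature NKT17 cells may need CD127 continuously. The cage decision can wait for the pilot.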